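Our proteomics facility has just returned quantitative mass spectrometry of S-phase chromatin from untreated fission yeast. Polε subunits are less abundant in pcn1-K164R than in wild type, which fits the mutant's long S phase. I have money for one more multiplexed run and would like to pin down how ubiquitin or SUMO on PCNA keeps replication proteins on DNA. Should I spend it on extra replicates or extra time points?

Spend it on extra genotypes, because repeating this pair cannot separate absent modification from a compromised clamp. K164R acts like partly defective PCNA. Eliminating Rad18, the ubiquitin ligase, hardly slows overall replication, and eliminating either Rad18 or Pli1, the SUMO ligase, leaves Polε binding apparently intact.

1. Prepare replicated chromatin samples from wild type, K164R, rad18Δ, pli1Δ and rad18Δ K164R. The evidence across laboratories is mixed, so treat this run as your own check.
2. Match samples by the fraction of final BrdU incorporation reached, and include late S phase. Matching by minutes would confuse delayed entry with altered binding.
3. Call a change ubiquitylation-dependent only when it appears in both rad18Δ and K164R and grows no larger in the double. Report changes confined to K164R strains as allele effects, noting that redundant modifications remain untested.
4. Look in rad18Δ for reduced loaded PCNA. Its other subtle defects, delayed late-replicating regions and accumulated single-stranded gaps, need BrdU sequencing and labelled gap filling.
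5. Measure ubiquitylated PCNA in a separate denatured aliquot, because native extraction loses the modification.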